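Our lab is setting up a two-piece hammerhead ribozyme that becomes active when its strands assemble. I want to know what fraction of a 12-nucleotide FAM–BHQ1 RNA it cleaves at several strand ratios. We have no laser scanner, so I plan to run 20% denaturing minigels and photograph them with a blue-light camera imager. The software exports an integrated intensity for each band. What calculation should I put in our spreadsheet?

Each band's camera signal is the amount of RNA present multiplied by how brightly that species fluoresces inside the gel. Quenching there need not match quenching in a tube. For one 12-nucleotide FAM–BHQ1 RNA on 20% denaturing gels in 1× TBE, the intact molecule gives a little over half the signal of its product. At that brightness, raw band proportions turn 50% cleavage into about 60%, and an assumed sevenfold correction turns it into about 20%.

Splitting the ribozyme or using a camera gives you no reason to expect a dark intact band. The size of the effect is not established for other probes or gel recipes, so your spreadsheet needs a factor measured on your setup. Here is one workable way to get it.

1. Locate the intact and product bands by mobility, running the assembled ribozyme beside an inactive version and probe alone.
2. Choose a strand ratio that should cut well, and sample it in reaction buffer from time zero to the plateau.
3. Put the same amount of probe in every lane and photograph the gel without stain. Use one exposure with no saturated pixels, export linear image data and subtract local background.
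4. Enter f = final product intensity / starting intact intensity. If the reaction stops short of completion, enter f = final product intensity / (starting intact intensity − final intact intensity).
5. For every strand ratio, enter fraction cleaved = P/(P + f × S), with P for the product band and S for the intact band.
6. Add a column for P + f × S, and check that it is roughly level across equally loaded lanes.

Keep the gel recipe and imaging settings the same for calibration and samples, and remeasure f if either changes. Compare your strand ratios using the corrected fractions from step 5.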